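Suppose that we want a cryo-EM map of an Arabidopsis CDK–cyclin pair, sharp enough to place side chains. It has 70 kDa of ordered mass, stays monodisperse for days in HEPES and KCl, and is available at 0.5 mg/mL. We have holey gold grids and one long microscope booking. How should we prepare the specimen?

Aggregation is the usual fear, but this protein stays monodisperse. Consider instead that reconstruction needs views from many directions, and nothing here ensures them. Particles in a thin film can line up, probably because one face sticks to the air–water surface, and the map then smears along the favoured view. Small CDK–cyclin complexes can do this severely. The plant pair is therefore suspect, and could use up the booking without showing side chains.

Try correcting orientation before freezing, since tilting only partly restores coverage. Add 200 µM of the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus to protein at 0.4 mg/mL, on ice. This can allow maps near 2.3 Å in kinase–cyclin work, though the evidence is thin and success with this pair is uncertain. Freeze a peptide-free control too, and refine at least 500 movies of each in 3D. Commit the booking only to grids with broad angular coverage and unstreaked density.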